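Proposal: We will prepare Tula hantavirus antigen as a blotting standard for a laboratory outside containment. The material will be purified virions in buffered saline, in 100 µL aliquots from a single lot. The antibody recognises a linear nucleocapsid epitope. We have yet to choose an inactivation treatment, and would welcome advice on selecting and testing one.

Review: The customary approach measures killing in a clean suspension, which raises the question of whether the test flatters the treatment. That happens when real samples have protective surroundings that the test omits. Unheated 1% SDS, for instance, is potent against free hantavirus but leaves infected cells infectious after 30 minutes, although milder NP-40 leaves nothing detectable.

Your product, however, is itself purified virus in saline, so an ordinary cell-free test represents it exactly. Heat suits a linear epitope, and five minutes at 60°C is a supported starting point. Titrate heated and untreated aliquots by immunostained plaque assay. If the heated ones are negative, report the minimum log reduction from the control titre and detection limit, and seek the usual biosafety approval.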